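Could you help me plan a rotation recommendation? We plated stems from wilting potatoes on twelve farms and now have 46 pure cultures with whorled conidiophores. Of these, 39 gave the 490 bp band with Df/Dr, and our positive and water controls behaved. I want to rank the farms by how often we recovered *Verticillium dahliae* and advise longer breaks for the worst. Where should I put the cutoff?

Your counts rest on Df/Dr, which can give that same band from *Gibellulopsis nigrescens*, a lookalike that also lives in potato. *V. isaacii* and *V. longisporum* A1/D1 can amplify too, and your controls do not test specificity. Before choosing any cutoff, sequence each candidate with ITS1/ITS4 and build a bootstrapped tree with authenticated *Verticillium* and *G. nigrescens* references. Count only isolates that group with *V. dahliae* and are negative in a properly controlled A1f/A1r test for *V. longisporum*. Then rank the farms, since their order may change.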